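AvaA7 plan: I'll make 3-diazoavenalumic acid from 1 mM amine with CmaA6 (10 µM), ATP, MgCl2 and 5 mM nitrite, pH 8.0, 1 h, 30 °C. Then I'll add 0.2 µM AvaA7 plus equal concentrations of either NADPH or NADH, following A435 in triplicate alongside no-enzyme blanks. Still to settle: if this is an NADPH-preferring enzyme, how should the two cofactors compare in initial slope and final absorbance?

The obvious expectation is that A435 falls faster with NADPH as the diazo group is removed, while NADH gives a shallower slope. Neither cofactor absorbs appreciably at 435 nm, so the trace follows the substrate. Preference affects rate, so with enough reductant to consume the diazo compound, both should eventually reach about the same low absorbance. If recording stops early, the NADH trace will still be higher. Saturating cofactor could narrow a slope difference that arises mainly from Km.

Could this just be a reactive diazo compound being reduced directly by NAD(P)H? The no-enzyme blanks measure that for each cofactor, and the two have essentially the same reducing power, so plain chemistry would hardly favour one. Also, 0.2 µM AvaA7 against up to 1 mM substrate means that even 10% conversion above blank represents up to roughly 500 turnovers, which is real catalysis. Importance in cells is a separate question that this comparison doesn't depend on.

The expectation holds: a steeper blank-corrected initial slope with NADPH, and similar final absorbance if both run to completion.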